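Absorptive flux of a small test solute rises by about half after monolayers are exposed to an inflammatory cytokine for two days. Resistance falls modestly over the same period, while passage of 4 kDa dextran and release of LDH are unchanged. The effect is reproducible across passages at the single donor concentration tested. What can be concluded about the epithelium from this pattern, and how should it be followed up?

The monolayer has become more conductive to ions without evident cell death or opening of the macromolecular leak pathway, but the solute's route is still unknown. The best bet is increased permeability of small tight junction pores, as when IL-13 induces claudin-2. That only explains the flux if the solute fits a pore roughly 0.6 nm across, preferably as a cation or neutral molecule. Increased transcellular transport alongside a separate fall in resistance would give the same pattern.

First, measure flux in both directions in control and treated monolayers, using identical buffers and clamping to 0 mV if the solute is charged. Similar absolute increases both ways favour a passive route, whereas a mainly absorptive increase points to a carrier. Then test a hundredfold concentration range, with and without a competitor or inhibitor. Extra paracellular flux should remain proportional to concentration, while extra carrier flux should saturate and be inhibitable. Triplicate inserts from three passages are a sensible start.

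If the increase looks passive, measure NaCl dilution potentials for charge selectivity, blot and stain for claudins 2, 4 and 15, and test whether knocking down any induced claudin removes the effect. If it looks mediated, do the same for the candidate transporter. Either way, convert resistance to conductance and plot flux against it for each insert, since a junctional change should move the two together.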